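When you deprive male Drosophila of sleep by shaking, the schedule determines whether courtship drops. In Canton-S males, shaking for one night, from lights-off at ZT12 to lights-on at ZT0, leaves morning courtship roughly intact. Shifting those 12 hours to ZT16-ZT4 reduces it, and 16 hours of shaking severely impairs it. The usual overnight design can therefore lead you to conclude, wrongly, that sleep loss does not affect courtship.

Prolonged sleep loss lowers courtship, and the total amount of shaking does not explain the deficit. Males given the same total in 8 hours lose less sleep, show no rebound sleep and court much more than males shaken for 16 hours, which do rebound. A longer disturbance could also add stress or fatigue, so attributing the deficit to sleep loss alone requires a second, non-mechanical deprivation method. Why the later 12-hour window works is unknown, since shifting it changes both the deprivation time and the test time.

Overnight shaking is still right if your question is what one disturbed night does to morning courtship. Likewise, undisturbed controls are enough if you only need the net effect of shaking.

Expect the schedule dependence in Canton-S males courting decapitated virgin females in small chambers. With other strains, intact females or larger arenas, first compare no shaking, ZT12-ZT0 and ZT8-ZT0, all tested about 30 minutes after lights-on. Keep the overnight schedule if it lowers courtship, and use 16 hours if only that does. If neither works, confirm sleep loss and rebound before interpreting the result, for example against the same hours on the previous day. The effect does not carry over to female receptivity, which shows no clear decline even after 20 hours of deprivation.

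For a strong deficit in males, shake for 16 hours, either ZT8-ZT0 or ZT12-ZT4. One workable protocol is intermittent shaking totaling about 15 seconds per minute, followed about 30 minutes later by a 10-minute courtship assay. Record walking too, because these males still move but are slower, so the impairment extends beyond courtship. Test undisturbed males at the same time, and control for the amount of shaking by delivering the same total over a shorter window with the same end time: pair ZT12-ZT4 at 15 seconds per minute with ZT20-ZT4 at 30 seconds per minute.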